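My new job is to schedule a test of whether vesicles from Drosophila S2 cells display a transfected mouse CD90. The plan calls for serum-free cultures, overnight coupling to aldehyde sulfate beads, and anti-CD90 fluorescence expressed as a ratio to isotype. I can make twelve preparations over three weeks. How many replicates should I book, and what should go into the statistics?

Before counting replicates, I should ask what the ratio means. Its top and bottom come from different antibodies, so it reflects any difference in their stickiness as well as any target. Replication shrinks random scatter but leaves a steady bias untouched. With enough repeats, I could make an artefact highly significant.

On mammalian microparticles, antibodies can beat both isotype and particle-free controls with no antigen present, and anti-CD90 is among them. For insect vesicles I can only suspect this. If it holds, I would report surface display even if the protein never left the cells.

The check is to put the same antibody on vesicles that lack CD90, and those need replicating too. I'll confirm that untransfected S2 cells are negative, then make two transfected and two untransfected preparations each week, handled identically. Equal amounts will get the same clone, fluorochrome and concentration.

The first week must also include each antibody on blocked, empty beads, as I can't assume that blocking works in our hands. I'll reserve two days to try staining and washing before coupling if that background persists, keeping the untransfected vesicles whichever order I use.

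The quantity to analyse is transfected minus untransfected fluorescence. I'll claim display only if it is consistently larger than the spread among the six negative preparations.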